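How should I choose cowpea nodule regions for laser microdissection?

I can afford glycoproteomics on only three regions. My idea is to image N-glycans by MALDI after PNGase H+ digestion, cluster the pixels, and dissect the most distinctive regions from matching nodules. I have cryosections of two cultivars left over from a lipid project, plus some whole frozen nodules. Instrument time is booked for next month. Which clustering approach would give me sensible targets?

**Accepted answer**

Simple k-means on annotated glycan intensities is a reasonable start, but first you need glycans to cluster. Your leftover cryosections may give few or none, and the algorithm would happily partition background. Fix and paraffin-embed the whole nodules instead. Crosslinking probably helps retain glycoproteins, although that explanation is unproven.

1. Give the nodules 24 hours in 10% formalin and 30 minutes under cold running water.
2. Move them through 70% and 80% ethanol for an hour apiece.
3. Use two baths each (60, then 90 minutes) of 95% ethanol, absolute ethanol, xylene and 60°C paraffin, then embed.
4. Mount 7 µm sections of both cultivars on one indium tin oxide slide.
5. Bake for an hour at 60°C, dewax in two three-minute xylene baths, and rehydrate through graded ethanol to water.
6. Steam for 30 minutes in citraconic buffer at about pH 3.
7. Put the slide directly in a desiccator. **Skip the water exchange found in PNGase F protocols**, because your enzyme prefers about pH 2.6.
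8. Spray PNGase H+ at about 100 U/mL (25 µL/min, 15 passes), and incubate in a humid box at 37°C for two hours.
9. Spray 7 mg/mL CHCA in 50% acetonitrile with 0.1% trifluoroacetic acid, and image positive ions at high mass resolution with 50 µm pixels.

Try one section before your booking, since the evidence is sparse and not every lab sees the same thing. Assign sodium adducts within 3 ppm, dropping sialylated hits, plain hexose oligomers and anything off the tissue. You want xylosylated and core-fucosylated glycans, with dark cracks suggesting that they stayed put. If you get almost nothing, check fixation, retrieval and acidity.

Then cluster, and pick regions that recur across plants. Keep some nodules frozen for further lipid work, because these solvents extract lipids.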